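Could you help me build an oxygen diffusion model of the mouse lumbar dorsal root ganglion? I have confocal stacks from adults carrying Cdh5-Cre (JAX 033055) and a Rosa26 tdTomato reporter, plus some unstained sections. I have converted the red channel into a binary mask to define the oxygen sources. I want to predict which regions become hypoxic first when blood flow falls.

A model built on that mask would probably treat oxygen-consuming neurons as oxygen sources, shortening diffusion distances and hiding hypoxia. Your driver recombines nearly all lumbar dorsal root and nodose neurons, probably through transient embryonic promoter activity, while sparing sympathetic stellate neurons. The evidence comes from one Rosa26 allele, so begin with your own cross.

1. Stain ganglia from several untreated adults for NeuN and CD31, and count the fraction of neurons that are red. Use vessels as the positive control and reporter-negative littermates to assess autofluorescence.
2. Rebuild the mask from CD31-positive tubes. This is the essential correction. Simply erasing large, round cell bodies could leave fluorescent axons posing as capillaries.
3. Calculate distances to the nearest verified vessel, and assign neurons to the oxygen-consuming compartment.
4. Run the diffusion model on that geometry, progressively lowering the vascular oxygen supply.

For future imaging, Tie2-Cre (JAX 008863) labels endothelium while sparing dorsal root ganglion neurons, although labeled blood-derived cells must still be excluded.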